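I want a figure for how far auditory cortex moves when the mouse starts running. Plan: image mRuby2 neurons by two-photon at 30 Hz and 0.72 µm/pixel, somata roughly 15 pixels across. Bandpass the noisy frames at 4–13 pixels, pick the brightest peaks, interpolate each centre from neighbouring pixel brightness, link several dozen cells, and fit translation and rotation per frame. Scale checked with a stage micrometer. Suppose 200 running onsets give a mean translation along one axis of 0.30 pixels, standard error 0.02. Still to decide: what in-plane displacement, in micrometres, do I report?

Because your shift is smaller than a pixel, I would first consider whether interpolation pulls centres towards whole-pixel positions. It can, but your filtered peaks span several pixels, and your several dozen cells start at unrelated positions within the grid. Some shifts will be overestimated and others underestimated. Even with complete rounding, a 0.30-pixel movement would make about 30% of cells jump one pixel, preserving the mean. Any remaining bias should be small after fitting across cells and averaging 200 onsets.

The label and processing could also mimic movement by changing each cell's appearance. However, mRuby2 is not a calcium indicator, and bleaching or running-related changes in blood absorption mainly alter brightness slowly or over broad areas. The bandpass removes broad gradients and, being symmetric, adds no directional shift. It may emphasize features within a soma, but those move with the cell. Slight focus changes can displace individual peaks, though these would have to shift together by an appreciable part of 0.2 µm to matter, which is unlikely across differently shaped cells. Your micrometer check covers the scale, where even a 3% error would contribute under 0.01 µm.

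Multiplying 0.30 pixels by 0.72 µm gives 0.216 µm. Report a mean in-plane displacement at running onset of 0.22 µm along that axis, with a standard error of 0.014 µm and a 95% confidence interval of about 0.19–0.24 µm, measured relative to the microscope.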